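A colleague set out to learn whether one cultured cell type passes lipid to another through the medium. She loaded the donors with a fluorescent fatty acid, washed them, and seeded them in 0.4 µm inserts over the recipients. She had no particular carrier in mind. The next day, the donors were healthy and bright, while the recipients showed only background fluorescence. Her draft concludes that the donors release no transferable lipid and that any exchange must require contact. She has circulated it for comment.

The experiment shows only that no detectable label reached recipients across this membrane. Albumin-bound fatty acids and exosomes of roughly 30–150 nm fit through its pores. Microvesicles approaching 1 µm and free lipid droplets may not. The design can therefore underestimate transfer enough to hide it entirely.

The essential revision is to run unfiltered conditioned medium beside the inserts.

1. Culture labeled, washed donors without dye for about 24 hours. Reserve the final wash to test for carryover.
2. Centrifuge the collected medium for five minutes at 300 × g, preserving any lipid at the surface, and inspect it for remaining donors. Skip the customary 0.22 or 0.45 µm filter, which would recreate the original problem. Avoid freezing and faster spins too.
3. Give recipients about 500 µL per well in a 24-well plate, and repeat the inserts with an equivalent donor-to-recipient ratio. Inserts with 1 or 3 µm pores are optional and need a check for donor migration.
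4. Treat additional recipients with a portion of that medium passed through a 0.4 µm filter. Filter albumin-bound probe separately, since adsorption can mimic exclusion by size.
5. Acquire images at 6 and 24 hours, or later if fluorescence is still developing. Use confocal stacks to establish that it is intracellular.
6. Subtract background and calculate 1 − (filtered signal / unfiltered signal) to estimate the share of transfer removed by filtration.

Should medium and inserts both succeed, contact is dispensable and some carriers are small. Should only unfiltered medium succeed, contact is still dispensable, and the disagreement points toward large carriers. That interpretation has only sparse, indirect support, so particles must be isolated and imaged before the draft names a mechanism. Should neither succeed, she needs to demonstrate transfer in direct co-culture before proposing that contact is required.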